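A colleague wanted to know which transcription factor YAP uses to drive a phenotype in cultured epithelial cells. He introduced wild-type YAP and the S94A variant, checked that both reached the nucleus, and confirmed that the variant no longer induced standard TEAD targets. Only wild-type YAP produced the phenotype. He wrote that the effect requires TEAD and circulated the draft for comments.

His controls support only a requirement for the mutated region. S94A also weakens association with serum response factor, and it can erase responses that TEAD loss actually enhances. He should deplete the expressed TEAD paralogs together, verify that CYR61 and ANKRD1 drop, and retest wild-type YAP against empty vector. He should then divide the YAP-minus-vector difference under knockdown by that under control shRNA. A ratio near zero in healthy cells would back his sentence, whereas one near or above one would argue against it.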